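# Revealing fiber damage in dexamethasone-treated zebrafish larvae

Zebrafish larvae given 100–120 µM dexamethasone from 4 to 6 days post-fertilization induce atrophy genes, yet their phalloidin-stained muscle fibers look intact. Fixing straight from the drug can therefore leave you with no damage to score. After a final heat challenge, treated wild types show mild fiber detachment, and sirt1 mutants and ubl5 morphants show more. The challenge is workable, although it isn't established that it separates genotypes better than direct fixation.

1. Split each genotype into drug and vehicle groups, each with and without heat, to distinguish drug effects from heat damage.
2. Avoid warming larvae before the drug. Two hours at 37 °C reduces later detachment after short dexamethasone courses with etomoxir and chloroquine.
3. At the end of treatment, hold larvae awake at 39 °C for 1 hour, keeping unheated controls at 28.5 °C. Check that genotypes swim comparably.
4. Fix promptly, stain, and count detached fibers blind, looking for recoil from somite boundaries.
5. Shorten the challenge if vehicle-treated wild types are damaged. If nothing detaches, confirm fbxo32 and trim63a induction in unheated siblings.

One possible but untested explanation is that sedentary larvae barely strain their weakened fibers until heat makes them swim. Heat might instead directly damage muscle already under protein stress. Either way, report the result as susceptibility to detachment under heat challenge.

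To learn whether movement matters, use your most susceptible genotype, since wild-type damage may be too mild to compare. Hold drug-treated and vehicle siblings for 1 hour at 28.5 °C awake, 39 °C awake, or 39 °C immobilized with tricaine. Confirm immobility and survival, then score blind. If heating awake larvae clearly adds drug-dependent detachment and immobilization prevents it, movement is needed, though heat may also contribute. Keep larvae swimming. If the added detachment persists, swimming isn't required, so interpret it as heat susceptibility.

It isn't established whether the method extends to other ages or atrophy models, or whether detachment tracks muscle mass or strength. A minority of treated larvae show curved trunks and disorganized fibers in bright field, apparently without heating. Courses of about 20 hours show no detachment without chloroquine, probably even with heat. A workable variant is 5 mM chloroquine for 1 hour, washout, then 39 °C for 45 minutes, although this confounds questions about autophagy.

Skip heat when measuring spontaneous damage, gene expression or protein aggregates, or when fibers already detach enough at rest to separate your groups, as in severe dystrophy models. If you need to compare susceptibility and treated fibers look intact, add the heat challenge alongside unheated controls.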